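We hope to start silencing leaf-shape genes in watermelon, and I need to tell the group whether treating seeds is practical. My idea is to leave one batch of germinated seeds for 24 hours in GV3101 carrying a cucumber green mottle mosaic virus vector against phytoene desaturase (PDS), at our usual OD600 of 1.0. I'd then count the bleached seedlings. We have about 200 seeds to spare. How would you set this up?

A quick test at 1.0 alone could make you reject a workable technique. That density comes from cotyledon injection. In a one-day soak of bottle gourd seeds, it bleaches only about a quarter of seedlings, while 0.4 bleaches about nine in ten. Watermelon can be silenced by soaking at 0.4, but there are no firm figures for how often, and its best density remains an open question. Compare densities before you commit.

1. Germinate the seeds and use those with radicles 1–4 cm long. Peel them by default. The case for peeling watermelon is only anecdotal, so leave about 30 unpeeled as a check.
2. Resuspend the PDS strain in 10 mM MgCl2, 10 mM MES and 100 µM acetosyringone at OD600 0.2, 0.4 and 1.0.
3. Allocate about 30 peeled seeds to each density. Give another peeled group the empty vector at 0.4, so that you can distinguish silencing from general pallor. Treat the unpeeled group with PDS at 0.4.
4. Place each group in a 9 cm dish with about 40 ml of suspension, keeping the radicles partly out of the liquid.
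5. Leave the dishes in the dark at 20–23°C for 24 hours. Blot the seeds, sow them, and grow all groups under the same conditions.
6. Three weeks after sowing, record survivors and bleached plants. Divide each count by the number of seeds treated, since scoring survivors alone would flatter a treatment that loses many plants.
7. Compare the peeled and unpeeled PDS groups at 0.4. More frequent bleaching in the peeled group tells you that peeling helps.

If all three densities perform poorly, check the inoculum before giving up on watermelon. If all perform well, settle on 0.4. Otherwise, run the leaf-shape work at whichever density produces the most bleached plants per seed.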